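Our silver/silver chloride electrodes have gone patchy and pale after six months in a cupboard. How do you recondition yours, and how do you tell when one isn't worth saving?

Pale patches usually mean lost chloride coating, which is easily restored on silver wire.

1. Polish to bright metal with fine abrasive paper, then rinse with ethanol and distilled water.
2. Soak the silver in household bleach for 15 to 30 minutes, until evenly dark. For a tougher coat, make it the anode in 0.1 M HCl at about 1 mA/cm² for 30 minutes.
3. Rinse well and leave pairs shorted together in KCl overnight, away from light.

Sintered pellets need only light sanding and soaking.

In the same solution, a good pair reads within 1 to 2 mV and holds steady. Replace any that still drift or exceed about 5 mV after two attempts, or have cracked pellets, split insulation or corroded joints.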